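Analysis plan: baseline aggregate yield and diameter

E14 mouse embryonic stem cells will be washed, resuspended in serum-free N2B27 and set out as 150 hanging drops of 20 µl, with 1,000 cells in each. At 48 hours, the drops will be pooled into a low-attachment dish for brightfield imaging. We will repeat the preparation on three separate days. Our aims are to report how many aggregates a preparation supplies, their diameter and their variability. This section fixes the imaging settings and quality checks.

Plan for several aggregates of unequal size per drop, and count them in intact drops before fixing any settings. A forecast of 150 similar aggregates would suit drops with serum and LIF, or N2B27 in round-bottomed wells. In N2B27 drops, cells typically form multiple aggregates, so that forecast could be severalfold too low. The supporting evidence is limited and qualitative, and each preparation will therefore have its own pilot.

1. Shortly before pooling, photograph about ten drops from across the lids. Count and measure every aggregate, and calculate the mean number per drop, k.

2. Predict the harvest as 150 × k × the fraction recovered. Estimate recovery by collecting the photographed drops separately and recounting them immediately.

3. Take 1,000/k as the upper limit on average starting cells per aggregate. For equal spheres, diameter scales as k^(-1/3), so if k were four, each would be 63% as wide as a single aggregate. Treat this only as a guide, since real sizes will differ.

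4. Choose a magnification that resolves the smallest pilot aggregates and enough fields to sample the whole size range. Set the debris cutoff below those aggregates. Removing them as satellites would inflate both mean diameter and apparent uniformity.

5. Image promptly after pooling to limit fusion. Report counts per drop and the complete diameter distribution for each preparation.

6. Compare the pooled total, scaled for the area imaged, with the prediction. Investigate a large shortfall for loss, fusion or an excessive cutoff, even if the total is close to 150.

If later work requires uniform aggregates, we will seed counted cells into non-adherent, round-bottomed 96-well plates, confirm one aggregate per well at 48 hours and keep them separate. For elongation, we will start near 300 cells, test roughly 200–800 and apply the inducing signal at 48–72 hours.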